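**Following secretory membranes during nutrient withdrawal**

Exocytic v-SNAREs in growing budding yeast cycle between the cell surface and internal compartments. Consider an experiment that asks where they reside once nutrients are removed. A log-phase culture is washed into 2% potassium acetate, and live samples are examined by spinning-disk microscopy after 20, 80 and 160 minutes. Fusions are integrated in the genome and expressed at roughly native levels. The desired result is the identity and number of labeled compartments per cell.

Most workers first try GFP-Snc1 with a familiar peripheral Golgi marker. However, the well-known bright buds of Snc1 largely reflect overexpression. At low levels it is faint, and starvation leaves only a few cells in a hundred with any foci. Its paralog Snc2 remains bright on a remodeled trans-Golgi network. Peripheral markers pose a separate problem, because starvation displaces clathrin and PI4P sensors from the Golgi.

The appropriate strain therefore has a single GFP at the N-terminus of Snc2, expressed from the SED5 promoter at the SNC2 locus. Mark the compartment with the integral protein Drs2, bearing three C-terminal mCherry copies. Keep this color assignment, since mCherry-Snc2 is dim.

Examine growing cells first, expecting about five Drs2 puncta each. In acetate, expect one to three larger ones. At every time point, record the proportion of cells with foci in each channel, and only then measure overlap.

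These expectations derive from one background and one medium, and the promoter only approximates native expression. With another stress or promoter, image both paralogs before choosing.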